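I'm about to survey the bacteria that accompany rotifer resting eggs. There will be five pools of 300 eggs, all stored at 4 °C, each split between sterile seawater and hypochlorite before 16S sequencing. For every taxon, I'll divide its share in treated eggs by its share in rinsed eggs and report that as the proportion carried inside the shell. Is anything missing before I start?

Look again at what that division assumes. Whenever the remainder after a harsh treatment stands for the protected portion, anything destroyed in the protected compartment gets counted as exposed. Shares add a further difficulty, because each depends on what happens to everything else in the sample.

If hypochlorite affects DNA beneath the shell, your ratio could understate internal carriage. Even with a perfect shell, a bacterium that is plentiful outside could give such a small ratio that you would dismiss the few internal cells that colonise the hatchling.

I can't tell you that either happens in rotifer eggs. My reason for checking is that an endosymbiont of microalgae can account for a third or so of reads after rinsing, yet less than 5% after bleach. DNA damage within the host is one proposed cause, and an abundant extracellular stage is another. There is no correction factor to borrow.

So drop the "proportion inside" column and show the two percentages themselves. Sequence filtrate from the storage water too, and compare it with the rinsed eggs. Egg-enriched taxa that decline with bleach should be called closely associated, with location unresolved. To resolve it, examine many sectioned eggs by taxon-specific fluorescence in situ hybridization, alongside an antisense control.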